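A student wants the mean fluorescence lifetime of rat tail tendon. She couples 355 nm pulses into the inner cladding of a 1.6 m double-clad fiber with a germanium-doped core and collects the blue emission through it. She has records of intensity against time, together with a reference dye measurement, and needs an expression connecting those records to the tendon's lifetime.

Most people would filter spectrally and take the whole record's centroid. However, the fiber also emits blue light, mainly from its launch end. Place that burst at time zero. Tendon emission requires a round trip, so its centroid lies near Δt + τ, with lifetime τ and Δt ≈ 16 ns here. A burst fraction f gives a combined centroid of (1 − f)(Δt + τ), roughly fΔt too early. Gating from the valley between the pulses makes f negligible, and subtracting the dye-calibrated delay leaves τ. Few fibers have been tested, so check that saline gives a flat gated record.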